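"Still inactive" is the tempting verdict when a repaired relative of the protease cathepsin B fails to bind an activity probe. Yet the enzyme may be cutting substrates. Other changes in its sequence possibly hinder probe binding, so rescue is better judged from cleavage itself.

Yeast geneticists face a similar trap when they score DNA repair by growth without a nutrient. Certain mutants correctly rebuild the necessary gene but fail the growth test, for reasons still unknown. Sequencing exposes the repair. In each case, the convenient test demands more than the investigator's question does.

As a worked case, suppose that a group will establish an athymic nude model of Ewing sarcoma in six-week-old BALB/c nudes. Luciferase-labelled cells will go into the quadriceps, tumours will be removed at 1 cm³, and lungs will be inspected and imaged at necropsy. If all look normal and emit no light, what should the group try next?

The question is whether tumour has lodged in the lung, but eye and camera both demand a sizeable mass, much as the probe demands binding and the plate demands growth. Small metastases would be overlooked, and a usable model discarded. The counterpart of measuring cleavage or reading DNA is to look for the cells themselves.

Cells that yield luminous lungs in athymic nudes can produce only microscopic deposits in BALB/c nudes, probably growing more slowly while still affecting some 60% of mice. Evidence across laboratories is mixed, so the group should check about ten untreated animals. It should preserve every lung, stain evenly spaced sections, and confirm uncertain foci with a human tumour marker. Histology should supply both the primary score and the incidence used to calculate group sizes.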